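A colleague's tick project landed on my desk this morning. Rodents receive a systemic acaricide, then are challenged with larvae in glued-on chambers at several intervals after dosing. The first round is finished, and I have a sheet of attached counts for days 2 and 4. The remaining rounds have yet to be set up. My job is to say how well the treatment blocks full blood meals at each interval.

The natural first move is to take day 4 from day 2, turn negatives into zeros, and call the remainder fed. But that assumes I can see every feeder, and larvae are easy to miss. A control can shed more fed larvae than anyone saw attached. On a dosed animal, dead ticks linger and newly noticed ones cover for those that escaped, making the drug look too good. Counting just the swelling larvae fails too, as some shrivel without leaving.

So round one gets no efficacy figure. Wherever its counts held steady, I will write, "There was no net detachment, and completed feeding was not measured." Too little is known about the bias to adjust for it.

For each remaining interval, I need about ten dosed animals and ten controls run together, all receiving 40 larvae. The essential purchase is individual wire cages with water moats, so that I can recover what drops from each host. Searches begin on infestation day and run twice daily through day 4, longer if anything alive is still feeding. Flat and replete larvae go in different columns.

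From mean repletes per control host, C, and per dosed host, T, I get efficacy as 100 × (C − T) / C. Then I hold the repletes for about eight weeks and run the numbers again on nymphs per host to capture failed molts.

An average could hide one underdosed animal releasing every survivor. I will treat each host as one replicate, report how many released any, and match every dosed animal's yield to its plasma concentration to look for a protective level. For fipronil, that means assaying the sulfone.

Finally, I must confirm that all controls yielded repletes and see whether either group has more larvae unaccounted for. Microscopy will only support claims of death while attached, and field efficacy will remain a separate question.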